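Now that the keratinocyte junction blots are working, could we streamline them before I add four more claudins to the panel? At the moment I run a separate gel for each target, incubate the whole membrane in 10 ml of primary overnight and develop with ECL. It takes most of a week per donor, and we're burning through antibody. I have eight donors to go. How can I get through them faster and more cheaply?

The biggest savings will come from running donors together and incubating only the strip of membrane you need. Harvest and freeze all eight donors first if you can, then prepare one batch of samples at equal concentration in single-use aliquots. With one sample per donor, all eight fit on one gel. With several conditions, use 15-well or 26-well gels, keep each donor's samples together and put a pooled reference on every gel.

Run and transfer the gels in parallel, image a total protein stain for normalisation, and cut each membrane horizontally using a prestained ladder. One gel can then give you ZO-1 above 150 kDa, E-cadherin around 120 kDa, occludin around 65 kDa and a claudin monomer below 30 kDa, or whichever equivalents are in your panel. A 4 to 20% gradient helps, provided you check that both extremes transfer well.

The claudin monomers all run too close together to separate by cutting, so with ECL each needs its own gel or replicate set of lanes. If you have a fluorescence imager, pairing mouse and rabbit primaries with cross-adsorbed 680 and 800 nm secondaries gives two claudins per strip. Check each pair against single-antibody blots, and keep ECL for faint targets. I would avoid stripping and reprobing, since leftover signal looks exactly like the next claudin.

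Each strip needs only 1 to 2 ml of primary at your current dilution in a sealed pouch or narrow tray, which cuts antibody use at least fivefold. Keep the overnight incubation, as it costs no bench time. Primaries in BSA with 0.02% azide can often be reused two or three times, but keep azide out of HRP secondaries and use the same batch for samples you will compare.

Before committing the donors, run one pilot on spare keratinocyte lysate with the four new antibodies, uncut membranes and 5, 10 and 20 µg loads to check for extra bands and linearity. Let that decide where you cut, because an endogenous claudin occasionally runs at several times its predicted mass, probably as an SDS-stable oligomer, and a low strip would miss it. If a strong high band appears, keep that membrane whole and count the band only if it falls with knockdown. After that, each batch should take two days.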